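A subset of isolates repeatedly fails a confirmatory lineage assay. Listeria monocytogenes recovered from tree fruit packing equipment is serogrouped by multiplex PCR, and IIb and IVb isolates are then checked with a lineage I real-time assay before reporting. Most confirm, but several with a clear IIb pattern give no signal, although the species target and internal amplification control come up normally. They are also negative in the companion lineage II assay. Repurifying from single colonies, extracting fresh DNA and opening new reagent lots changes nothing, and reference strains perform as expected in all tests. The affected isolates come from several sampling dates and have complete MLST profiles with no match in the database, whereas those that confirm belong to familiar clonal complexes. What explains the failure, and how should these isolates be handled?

These are most likely lineage III, or possibly IV. The IIb pattern depends on ORF2819, which also occurs in some strains outside lineage I. That fits both negative assays and the novel MLST profiles, so your assays are probably working correctly. A divergent lineage I strain with primer or probe mismatches is less likely.

To tell them apart, concatenate your seven MLST loci and build a tree with references from all four lineages. Confirm by genome sequencing if placement is unclear, including ANI to check the species. If they fall within lineage I, inspect the assay target for mismatches or deletion.

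Meanwhile, report them as "L. monocytogenes, PCR serogroup IIb, lineage undetermined" and submit the profiles to BIGSdb-Lm. They warrant the usual corrective action, and repeat recovery justifies cgMLST to check for persistence.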